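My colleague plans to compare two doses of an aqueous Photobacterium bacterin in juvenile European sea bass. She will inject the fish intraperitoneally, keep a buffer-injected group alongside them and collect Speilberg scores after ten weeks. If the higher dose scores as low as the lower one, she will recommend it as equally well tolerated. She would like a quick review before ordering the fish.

The plan can compare late adhesions, but equal tolerance is a broader claim. The Speilberg scale ignores fluid and brings in pigment only at its top two grades. In young rainbow trout at 15 °C, scores remain low at three weeks while plain Aeromonas salmonicida bacterin commonly causes pigment spots and the CpG-adjuvanted version leaves most fish distended with fluid. A ten-week examination misses that distension entirely. Whether sea bass react as often to either of her doses isn't established, so she should look directly.

I recommend sampling at about three weeks too, with uninjected fish joining the buffer controls at both dates and all groups housed alike. Someone unaware of the treatments should note distension and fluid, then grade pigment and adhesions separately from 0 (none) to 3 (extensive), alongside the usual score. Pigment or fluid exceeding the buffer group's, with similarly low scores, would expose a reaction that the scale leaves out.

She should order enough fish for two samplings and compare the doses on every finding.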